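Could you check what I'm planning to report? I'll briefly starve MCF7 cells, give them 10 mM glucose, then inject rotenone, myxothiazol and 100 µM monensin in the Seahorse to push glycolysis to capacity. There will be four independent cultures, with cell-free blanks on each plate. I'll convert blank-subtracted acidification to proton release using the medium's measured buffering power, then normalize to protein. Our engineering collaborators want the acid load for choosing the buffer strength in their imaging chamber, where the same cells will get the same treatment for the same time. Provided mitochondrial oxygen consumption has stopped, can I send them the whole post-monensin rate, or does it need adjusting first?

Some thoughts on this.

Your collaborators need to know how much acid enters the medium, so I am checking whether anything in the Seahorse rate would fail to count toward that. The usual adjustment removes acidification from respiratory carbon dioxide. With mitochondrial oxygen consumption stopped, that contribution should be very small, and differences in how the two chambers vent it hardly matter.

Monensin deserves more thought. It exchanges sodium for protons as well as raising ATP demand, so at 100 µM I wouldn't assume that every measured proton corresponds to exported lactate. That could complicate a claim about glycolytic capacity. But a buffer has to absorb net proton release whatever its source, and their cells will receive the same drugs for the same time. Trimming the rate to a lactate equivalent could therefore discard part of the load they need to handle.

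Could some of the signal be unrelated to the cells? A pH shift from the injection or a direct drug effect on the sensor should appear in the blanks, given the same injections, and be subtracted. Measuring the buffering power takes care of converting pH to protons. Any decline in cell health under monensin should also occur in their chamber, since the exposure is matched.

I am fairly confident you can send the whole blank-subtracted post-monensin rate without further adjustment. Label it as net proton release per unit protein under this treatment, with the time course and the spread across your four cultures. They can then integrate over the imaging period and scale to their cell mass and chamber volume.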